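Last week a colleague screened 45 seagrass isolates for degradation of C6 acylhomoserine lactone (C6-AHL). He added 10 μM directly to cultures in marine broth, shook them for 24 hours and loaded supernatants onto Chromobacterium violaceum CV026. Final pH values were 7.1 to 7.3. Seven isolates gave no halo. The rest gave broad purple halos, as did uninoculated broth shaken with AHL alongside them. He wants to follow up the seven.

His shortlist is sound. Direct incubation misleads when the medium abolishes the CV026 response on its own, as seawater-based R2A and casamino acids media can. Every isolate then looks active, and the cells must be pelleted and incubated in phosphate-buffered saline. Here, uninoculated marine broth went through the whole incubation with AHL and still gave a broad halo. The pH also stayed below 7.5. A buffer transfer is unnecessary and would discard any enzymes already secreted.

He should continue in marine broth. For each of the seven, he should compare live culture with culture killed at 100°C for 15 minutes, using the same dose, incubation and cell-free control. If heating restores the halo, the result is consistent with an enzyme. If the halo still disappears, adsorption or heat-stable activity is possible.

He can then confirm depletion in ethyl acetate extracts by liquid chromatography with mass spectrometry, reporting percent loss as 100 × (1 − sample signal / incubated control signal). Until then, the seven should be described as candidate degraders.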